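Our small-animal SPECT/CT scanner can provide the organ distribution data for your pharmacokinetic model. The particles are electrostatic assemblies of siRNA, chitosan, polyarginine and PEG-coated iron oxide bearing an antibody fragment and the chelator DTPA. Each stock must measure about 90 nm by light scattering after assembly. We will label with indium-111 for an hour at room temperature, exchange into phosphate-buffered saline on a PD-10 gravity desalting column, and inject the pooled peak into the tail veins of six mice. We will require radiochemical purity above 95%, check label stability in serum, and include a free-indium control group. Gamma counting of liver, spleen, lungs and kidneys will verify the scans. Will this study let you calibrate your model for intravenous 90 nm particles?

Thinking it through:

The 90 nm measurement is made after assembly, but my model needs the size that enters the vein. Between those points come labelling and exchange into phosphate-buffered saline. Could the labelling itself mislead me? An hour at room temperature is mild, and DTPA binds indium well. The purity threshold, serum test and free-indium group adequately address loose label, while gamma counting covers attenuation and spillover in the scans.

What does the new buffer do to an electrostatic assembly? Chitosan's amines have a pKa near 6.5, so at pH 7.4 only about a tenth remain charged in the free polymer, and its solubility falls. Physiological salt screens repulsion to under a nanometre, and phosphate can bridge polyarginine and chitosan chains. All three favour clumping. Would PEG prevent it? It may help, but it coats the iron oxide and need not cover the exposed polymers.

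Would the column remove any clumps? A PD-10 separates small molecules from large material, so 90 nm particles and any aggregates that pass through the bed emerge together in the pooled peak. Both carry bound indium, so radiochemical purity could exceed 95% in a badly aggregated dose.

Where would that dose go? Tail-vein blood reaches the lung capillaries first, and these are only about five micrometres wide. Large clusters would lodge there, while smaller ones would be cleared rapidly by liver and spleen. Gamma counting would confirm the scans, and all six mice might agree closely. I would then fit lung uptake and clearance rates to 90 nm particles when they belonged to something much larger, with no measurement to reveal the mistake.

I would not calibrate on this study as it stands. Aggregation before injection is a substantial risk, although I cannot tell how much protection the PEG gives. I would first run the whole preparation with nonradioactive indium and measure the pooled peak's size distribution after the intended injection delay. If it has shifted, I would switch to isotonic glucose and require about 90 nm there before dosing any mice.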